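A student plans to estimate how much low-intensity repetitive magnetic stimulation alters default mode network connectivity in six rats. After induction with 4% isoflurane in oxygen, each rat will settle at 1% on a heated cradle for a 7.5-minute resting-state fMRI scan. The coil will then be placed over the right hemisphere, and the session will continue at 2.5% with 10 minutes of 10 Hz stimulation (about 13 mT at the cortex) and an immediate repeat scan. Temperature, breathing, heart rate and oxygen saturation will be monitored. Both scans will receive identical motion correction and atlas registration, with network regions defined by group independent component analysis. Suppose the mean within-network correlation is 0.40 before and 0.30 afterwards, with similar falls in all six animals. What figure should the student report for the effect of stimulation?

If the 0.10 fall proved to be the wrong figure, the likeliest cause would be the change in anesthesia. The baseline is acquired at 1% isoflurane and the repeat at 2.5%, so every rat receives stimulation and a much deeper anesthetic together. Ten minutes is ample for brain levels to rise substantially.

At 2.5%, isoflurane strongly suppresses cortical activity, typically producing burst suppression or near silence, and it dilates vessels and alters neurovascular coupling. Correlations can rise with synchronized bursts or fall as activity is silenced, and a shift of 0.10 is well within what this could cause alone. Monitoring might show acceptable temperature and oxygenation throughout, while identical processing cannot remove the difference. Similar falls in all six rats are no reassurance, because all six had the same dose increase. Elapsed time and coil placement could also contribute, but probably much less.

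The student should report no figure for the effect of stimulation. The data show a fall of 0.10, or 25%, after stimulation combined with deeper anesthesia, and cannot separate the two. Repeat the experiment with isoflurane at the same stable level for both scans, add time-matched sham sessions, and report the active change minus the sham change.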